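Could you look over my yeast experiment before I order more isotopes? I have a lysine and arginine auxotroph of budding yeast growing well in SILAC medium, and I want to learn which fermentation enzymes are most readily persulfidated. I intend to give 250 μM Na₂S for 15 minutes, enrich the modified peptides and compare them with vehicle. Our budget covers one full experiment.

Run a small pilot first, with vehicle, your Na₂S pulse and a polysulfide control (try 200 μM Na₂S₄ for 30 minutes). A short sulfide pulse can raise virtually no sites where polysulfide raises most, which could waste your budget. Normalize to non-cysteine input peptides. If only polysulfide shifts the ratios, your pulse produced no detectable induction. If neither does, troubleshoot the assay. Use polysulfide for the susceptibility map.

Labs disagree for untested reasons, and 1 to 24 hours of sulfide can raise total persulfidation in some mammalian cells, so let your yeast pilot decide.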